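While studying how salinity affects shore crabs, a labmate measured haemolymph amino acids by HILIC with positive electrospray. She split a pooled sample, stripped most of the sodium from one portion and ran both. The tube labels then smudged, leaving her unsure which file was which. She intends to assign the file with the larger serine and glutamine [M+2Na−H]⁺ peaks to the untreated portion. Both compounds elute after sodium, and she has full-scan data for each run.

That choice could swap the files. Heavy sodium suppresses ionization, so removing even 90% or more can boost efficiency enough to outweigh the smaller share of ions carrying sodium. Polar amino acids eluting behind the band may then show their larger adducts in the cleaned portion, with declines confined to the earliest, least polar ones, such as tryptophan. She should instead extract the sodium formate cluster at m/z 226.95 and assign the much weaker band to the cleaned portion. The pattern is tentative even in plasma, so a freshly labelled pair should confirm it for haemolymph.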